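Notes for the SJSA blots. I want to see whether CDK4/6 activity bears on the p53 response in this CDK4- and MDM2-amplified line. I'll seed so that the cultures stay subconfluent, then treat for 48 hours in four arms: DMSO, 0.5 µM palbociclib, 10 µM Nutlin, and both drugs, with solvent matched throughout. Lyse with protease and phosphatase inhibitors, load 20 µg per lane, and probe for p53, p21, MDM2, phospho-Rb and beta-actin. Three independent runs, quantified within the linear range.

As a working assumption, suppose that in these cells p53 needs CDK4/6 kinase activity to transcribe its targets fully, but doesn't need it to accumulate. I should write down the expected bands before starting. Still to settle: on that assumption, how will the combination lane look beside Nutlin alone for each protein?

Let's draw the loop first. Nutlin blocks MDM2 from binding p53, so p53 accumulates and drives p21 and MDM2 expression. On our assumption, palbociclib weakens only the transcription arrow. Both products turn over quickly, so 48 hours is ample for their bands to follow.

Would less MDM2 then push p53 higher? It might slightly, but 10 µM Nutlin already blocks much of that degradation, leaving little to relieve.

Could palbociclib alter these genes through another target? That action would have to rival its CDK4/6 effect, which is unlikely at a fairly selective 0.5 µM. Ribociclib could later strengthen the attribution, but our prediction doesn't depend on it.

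Beside Nutlin alone, then, we expect the combination to show a similarly strong p53 band and weaker p21 and MDM2 bands, probably still above DMSO. Phospho-Rb should be as low or lower, and beta-actin unchanged. Because Nutlin-induced p21 already suppresses Rb phosphorylation, both lanes may be nearly blank for phospho-Rb, so we confirm that palbociclib worked by comparing it alone with DMSO.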